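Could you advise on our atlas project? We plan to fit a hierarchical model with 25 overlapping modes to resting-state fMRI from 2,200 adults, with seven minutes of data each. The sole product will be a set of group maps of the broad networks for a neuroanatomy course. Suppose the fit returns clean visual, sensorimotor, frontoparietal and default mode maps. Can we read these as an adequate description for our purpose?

Yes, you can. The number of modes would deserve more attention if you were comparing temporal connectivity between people. In cohorts this large, moving from about 25 to 100–150 modes can make that connectivity far more alike across participants, so you would fit both scales. Your atlas, however, contains only group maps of broad networks and uses no correlations between time courses. About 25 modes is enough for that. Inspect the maps for artefacts as you normally would, label the networks, and build the atlas from the 25-mode fit.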